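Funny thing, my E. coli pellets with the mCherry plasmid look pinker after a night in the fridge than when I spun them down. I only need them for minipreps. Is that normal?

Yes, that's normal, and they're fine for minipreps. After mCherry folds, it needs time and oxygen to form its chromophore. A dense culture is short of oxygen, so some of the protein is still colourless when you harvest, and it carries on maturing in the fridge. The colour has no effect on the plasmid, and the protein is removed during the prep.

A night at 4 °C does no harm, but if you won't get to them within a day or so, drain off any remaining medium and keep the pellets at -20 °C, where they will last for months. Stored pellets can be a little stubborn, so resuspend them completely before adding lysis buffer, as clumps lower the yield.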